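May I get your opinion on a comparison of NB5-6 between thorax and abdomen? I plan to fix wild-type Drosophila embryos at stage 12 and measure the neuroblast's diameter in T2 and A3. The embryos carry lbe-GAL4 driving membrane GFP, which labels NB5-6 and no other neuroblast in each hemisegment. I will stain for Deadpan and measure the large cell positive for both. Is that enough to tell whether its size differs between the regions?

Yes, that is enough. Matching neuroblasts between these regions goes wrong when identity is read from a grid position and one region has an additional cell. The familiar case is NB3-3. At stage 12 the thorax has five Eagle-positive neuroblasts per hemisegment instead of four, and the extra one takes the place that NB3-3 holds in the abdomen. Because both express Eagle, Msh staining is needed to tell them apart.

Your driver labels just one neuroblast, so your match does not rely on rows or columns. An additional neighbour could change where NB5-6 sits without changing which cell you select. An Msh channel would add nothing to that identification.

In each hemisegment, find the GFP-labelled cluster and use Deadpan to distinguish the neuroblast from its progeny. Measure its diameter by the same rule in T2 and A3, average the two sides, and compare the segments within each embryo. Go ahead with the stain as planned, and treat a consistent difference as a regional difference in NB5-6.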